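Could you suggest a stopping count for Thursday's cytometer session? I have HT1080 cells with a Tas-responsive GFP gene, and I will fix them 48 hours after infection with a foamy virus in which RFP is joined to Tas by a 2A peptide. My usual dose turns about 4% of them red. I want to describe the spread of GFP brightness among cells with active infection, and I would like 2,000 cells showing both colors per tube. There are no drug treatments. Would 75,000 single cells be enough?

Go ahead with 75,000 single cells per tube. At 4% red, that gives you about 3,000 red cells, and the great majority should also be green.

A much larger collection is needed when RFP runs from its own constitutive promoter. Such a marker also lights up cells whose viral genomes are silent or defective, and perhaps only a tenth of red cells activate the indicator. Your RFP is translated together with Tas, so a red cell is already making the protein that switches GFP on. Those active cells are exactly the ones you want to describe.

The ordinary calculation therefore holds. Divide your target by the red fraction and by the expected green share of red cells. Using 80% as a cautious planning value gives 2,000/(0.04 × 0.8) = 62,500 cells, so your count has some margin.

On Thursday, set gates and compensation with uninfected and single-color controls, and apply the stopping count after excluding debris and doublets. Check the yield in the first tube, then report the median and interquartile range of GFP brightness in the double-positive gate.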